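Have you ever wondered how a working drug can appear to do nothing? Fly cells swallow fluorescent dextran and begin expelling it within minutes. Latrunculin A slows both movements, so after a long incubation, treated cells can glow as brightly as controls despite drinking much less.

Or consider a drug that stops immune cells shedding the receptor CD16a. It preserves the receptor on natural killer cells in mouse blood, yet cells inside tumours can carry less, probably because synthesis and internalisation change there. In each case, several flows set one level.

That brings me to your project.

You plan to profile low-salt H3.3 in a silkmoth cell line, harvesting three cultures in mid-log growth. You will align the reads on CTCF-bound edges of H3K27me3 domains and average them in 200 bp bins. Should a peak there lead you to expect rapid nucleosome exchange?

Your H3.3 is a level too, with deposition supplying it and eviction draining it. Like retained dextran, it could build up through slow removal, and you would overestimate exchange.

In Drosophila cells, the usual genome-wide agreement reverses at dCTCF-bound H3K27me3 boundaries: H3.3 peaks, but metabolically labelled turnover is below that of neighbouring chromatin. At GAGA factor sites, both rise. The mechanism is untested, and for moths this is only a suspicion.

To settle it, label new histones in your line, map nucleosome density alongside, and compare each peak position with its flanks, allowing for occupancy. Until then, please report only enrichment.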